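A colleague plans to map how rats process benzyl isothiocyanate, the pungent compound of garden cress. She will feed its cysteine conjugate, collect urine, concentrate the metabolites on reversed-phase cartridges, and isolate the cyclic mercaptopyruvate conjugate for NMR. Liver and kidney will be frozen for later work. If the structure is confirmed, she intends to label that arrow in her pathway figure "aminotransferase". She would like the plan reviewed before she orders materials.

Examine unpurified urine for a nitrogen-retaining analogue, and assay the tissues, before putting an enzyme on that arrow. A confirmed structure would show that the cysteine nitrogen is gone, but not how or when it left.

With sulforaphane metabolites from cabbage stem flea beetle feces, a 4-amino analogue partly converts to the cyclic mercaptopyruvate conjugate, the 4-hydroxy form, during solid-phase extraction and preparative HPLC. The extent is unmeasured, and purification is not the only source, since stored, acidified crude extracts already hold plenty of the hydroxy form. The analogue may come from enzymatic oxidation, possibly alongside transamination. The conversion has not been established for mammalian samples or benzyl isothiocyanate, so she needs to check her own material.

1. Run LC-MS on urine that has never touched a cartridge, beside urine from rats on a precursor-free diet. Search 0.984 Da below the hydroxy form. The sulforaphane analogue elutes earlier on reversed phase, which suggests where to look. Finding nothing would not exclude conversion before analysis.

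2. If the peak is present, feed the [¹³C₃,¹⁵N]cysteine conjugate. A product that keeps the nitrogen gains four daltons, while the hydroxy form gains three. They will then share a nominal mass, so assign them by retention time. Retained nitrogen will not reveal which route supplies most of the hydroxy form.

3. Reinject any isolated amino fraction over time. A rise in hydroxy form as amino form falls demonstrates conversion, and she should then state that her hydroxy amounts may include converted material.

4. As a first attempt at the enzymology, test whether liver and kidney extracts need a keto acid or oxygen to make each product. Activity without oxygen does not rule out oxidation.

The isolation can go ahead, but the figure should show both transamination and amino-group oxidation as candidates until an enzyme assay distinguishes them.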